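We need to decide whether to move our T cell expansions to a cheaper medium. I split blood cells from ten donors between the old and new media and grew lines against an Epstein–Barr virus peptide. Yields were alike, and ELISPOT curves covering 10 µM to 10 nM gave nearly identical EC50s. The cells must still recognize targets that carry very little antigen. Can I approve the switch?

Hold off until you have tested lower doses. The new medium could lose the rare, highly sensitive clones you depend on while leaving EC50 almost untouched, because the more numerous ordinary clones determine that value. The loss would appear as a missing tail at the dilute end.

Retest each pair at equal expansion, verify similar proportions of specific cells, and continue the series through 1 nM, 100 pM and 10 pM. Use about 30,000 cells per well in duplicate, with several medium-only controls.

Commit in advance to recording the last consecutive dilution that gives at least double the control count before subtraction and about five additional spots. Since each donor supplies both lines, compare these endpoints within donors, for example with a sign test.

Next, check the backgrounds and overlay each pair as fractions of their top responses. Halving the spot count can roughly double the endpoint without changing avidity.

The approach is not well established, so repeat any pairs that differ. If the cheaper medium reproducibly loses the tail after scaling, keep the old one.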